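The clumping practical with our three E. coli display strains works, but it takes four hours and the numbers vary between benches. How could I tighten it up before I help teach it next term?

I'd prepare induced cells beforehand and have students run just a standardized settling assay, which should fit into about 90 minutes.

Grow and induce one batch per strain the day before, adjust all three to the same OD600, around 1.5 in PBS, and dispense 5 mL into identical narrow tubes. Keep mixing the stocks as you dispense, or benches will get different amounts of clumped cells.

The likeliest source of variation is sampling depth, followed by inconsistent mixing and timing. Mark tubes 1 cm below the liquid surface, specify ten inversions, and leave them in a rack away from vortexers. Take 100 µL at the mark at 0, 20, 40 and 60 minutes, dilute into 900 µL, and vortex before reading. Have each bench run duplicates on one spectrophotometer and report the percentage of starting OD remaining, which cancels most instrument differences. Include a nonclumping control if you don't already have one.

Do a trial with two colleagues using the same stocks. If their numbers disagree, watch their technique. If they agree, culture preparation was probably the problem. Check that clumping survives overnight refrigeration too, and otherwise induce that morning. If settling is too slow, double the cell density.

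Students can use the waits to look at clumps under the microscope and enter readings into a shared spreadsheet.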